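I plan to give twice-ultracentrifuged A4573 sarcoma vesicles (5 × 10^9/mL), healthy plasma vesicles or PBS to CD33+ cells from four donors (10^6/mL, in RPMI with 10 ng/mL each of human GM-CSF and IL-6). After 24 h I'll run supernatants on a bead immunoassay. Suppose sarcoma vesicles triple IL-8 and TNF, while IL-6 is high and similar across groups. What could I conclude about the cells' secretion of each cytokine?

Bead immunoassays were developed for soluble cytokines in fluids such as serum and culture supernatant. Reading concentration as secretion assumes that the cells are the only substantial source, and your IL-6 breaks that assumption. You add 10,000 pg/mL, which the antibodies will detect just like secreted IL-6. That is near or above the top of many standard curves and could easily hide differences of hundreds or a few thousand pg/mL.

The vesicles could also carry IL-8 or TNF, but two ultracentrifugations should remove most soluble carryover. Even one detectable molecule per vesicle, a generous loading, would contribute only roughly 70 to 150 pg/mL. A million myeloid cells typically release nanograms of IL-8, so cargo is unlikely to triple it. The margin is narrower for TNF, but substantial TNF cargo is also unlikely.

You could reasonably conclude that the sarcoma vesicle preparation increases IL-8 and TNF secretion, with cell-free wells of medium plus vesicles as a cheap confirmation. You could not conclude that IL-6 secretion is either high or unchanged, because the reading may be mostly your supplement. To assess it, omit IL-6 from a parallel culture, or measure IL6 mRNA or intracellular IL-6 after brefeldin A.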